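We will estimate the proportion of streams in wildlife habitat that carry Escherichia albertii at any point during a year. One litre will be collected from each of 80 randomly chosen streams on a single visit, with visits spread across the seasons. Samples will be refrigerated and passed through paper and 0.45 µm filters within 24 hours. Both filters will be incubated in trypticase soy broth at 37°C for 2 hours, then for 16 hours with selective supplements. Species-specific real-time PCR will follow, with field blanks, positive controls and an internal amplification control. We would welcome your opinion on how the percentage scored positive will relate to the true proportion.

Let's write two quantities on the board. We want the fraction of streams that carry E. albertii at any time in a year. We measure the fraction with detectable organisms in one litre on one visit. These agree only if a stream that is ever positive is nearly always detectably positive.

Is that plausible? The organism probably arrives in bird and mammal droppings, often with runoff, and is then diluted and carried downstream. Sediment may prolong its presence, but we should expect concentrations to vary greatly with rain, season and animal activity. Our bottle can easily fall between pulses.

We can size this with rough, illustrative numbers. If 80% of streams carry it at some point, but are detectable on only a quarter of days, we score about 20%, or 16 of 80. We would get the same result if 20% carried it continuously. Spreading visits across seasons gives us a fair annual average, but each stream still has only one chance. Adding streams would only sharpen the wrong quantity.

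We also lose some sensitivity when a litre contains very few cells, or stressed cells fail to grow. Culturing both filters and allowing a recovery period help, so this is probably the smaller problem, and it pushes in the same direction. The blanks and amplification controls cannot reveal organisms that never entered the bottle.

We should expect the percentage positive to underestimate the annual proportion, probably substantially, by a factor this design cannot determine. We can report it as seasonally averaged detection prevalence per litre. For the annual question, we should revisit streams, perhaps monthly and after rain, take replicate bottles, and fit an occupancy model that separates intermittent presence from missed detection. Even then, very brief contamination events will escape us.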